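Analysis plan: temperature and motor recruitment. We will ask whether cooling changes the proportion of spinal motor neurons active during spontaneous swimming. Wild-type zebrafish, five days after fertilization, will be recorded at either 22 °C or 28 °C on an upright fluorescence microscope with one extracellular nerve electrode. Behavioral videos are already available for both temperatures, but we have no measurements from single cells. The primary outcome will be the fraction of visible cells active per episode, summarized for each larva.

Eligible preparations will have both midbody flanks skinned under 0.02% tricaine, undamaged muscle, and a full hour of dark incubation in about 40 µM Calcium Green-1 AM. Both groups will load at the same temperature. This should label most local motor neurons, probably through their axons. We will not remove muscle to improve access, because severed axons could drop motor neurons from our denominator and an exposed cord could add interneurons.

After washing, paralysis with 0.1 mM α-bungarotoxin and anesthetic washout, we will acquire images at 20 Hz alongside the nerve signal. Background-subtracted traces will be expressed as (F − F0)/F0, using ten resting frames for F0. The provisional 10% threshold will be checked against noise between swims. Silent labeled cells will stay in the denominator, since many normally skip an episode.

We anticipate roughly 5% off-target cells, an estimate resting on limited evidence from a proxy dye. We will check it by loading Rhod-2 AM identically in a motor neuron GFP line and counting overlap in both directions.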